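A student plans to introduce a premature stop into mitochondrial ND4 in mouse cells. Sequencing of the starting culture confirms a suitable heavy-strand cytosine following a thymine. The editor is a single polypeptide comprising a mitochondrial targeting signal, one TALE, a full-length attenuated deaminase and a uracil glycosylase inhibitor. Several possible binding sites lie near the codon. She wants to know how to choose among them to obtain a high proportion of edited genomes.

The edited fraction depends on how often the active enzyme reaches the target base. When a deaminase split at G1333 reassembles between two TALEs, the placement of its halves biases that access towards one strand. A central cytosine then calls for the C-terminal half on the TALE recognizing the opposite strand. Here the whole deaminase travels on one TALE, so nothing reassembles and there are no halves to misassign. She should proceed as usual, building editors for several nearby sites, sequencing treated and untreated cells, and choosing the one with strong target editing and few other changes.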